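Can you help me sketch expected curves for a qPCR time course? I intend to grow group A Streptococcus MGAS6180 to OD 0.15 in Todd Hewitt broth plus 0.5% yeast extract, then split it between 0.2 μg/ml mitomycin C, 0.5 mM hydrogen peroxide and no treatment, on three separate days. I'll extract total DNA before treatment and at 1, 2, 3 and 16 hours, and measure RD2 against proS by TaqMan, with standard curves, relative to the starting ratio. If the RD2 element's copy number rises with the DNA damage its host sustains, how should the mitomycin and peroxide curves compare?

Let's put time along the bottom and RD2/proS, relative to the starting ratio, up the side. All three curves begin at one. Untreated cells should stay near that line, with small shifts as chromosome replication slows. A substantial rise needs extra RD2 copies, since excision alone doesn't add any.

Now we ask what each treatment delivers. Mitomycin C forms adducts and crosslinks that keep obstructing replication for hours. Peroxide acts quickly, and its lesions are repaired as the cells and broth consume it. Could 0.5 mM be too little to do anything? It would have to be cleared before causing appreciable damage. Group A strep has peroxidases and iron-sequestering protection, but it lacks catalase, and at OD 0.15 there is little biomass to remove the dose. We should expect a real, largely sublethal stress, so I wouldn't change the dose on that suspicion. We just can't assume that it matches mitomycin in damage.

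We should also be careful at 16 hours. By then, prophage-driven lysis, DNA degradation and regrowth of survivors may have changed which DNA we recover. That could move the last point considerably, but it is less likely to obscure the trend over the first three hours.

So, if copy number follows damage, we draw both treated curves above the untreated one. Mitomycin should climb over one to three hours, probably higher and for longer, while peroxide should give a smaller rise that drifts back towards one as the cells recover. The doses alone don't give us fold changes, and we should pencil in the 16-hour points lightly. If mitomycin rises and peroxide stays flat, that would point towards a response to particular lesions or a damage threshold. Checking the same extracts for peroxide damage, for example by long-amplicon PCR, would tell us how strongly that counts against a general damage response.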